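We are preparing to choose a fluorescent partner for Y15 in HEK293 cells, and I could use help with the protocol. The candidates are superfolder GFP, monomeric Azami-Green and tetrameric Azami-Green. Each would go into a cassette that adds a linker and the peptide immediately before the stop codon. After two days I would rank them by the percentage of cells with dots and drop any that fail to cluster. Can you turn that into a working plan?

Both the cassette and the ranking could make you reject a good partner. Superfolder GFP assembles poorly with Y15 at its very end. Dot counts, meanwhile, largely reflect the cargo's oligomerization: tagged tetrameric Azami-Green makes strong puncta, while the monomer clusters but appears uniform.

1. Rebuild the cassette as start, Y15, short glycine linker, cargo, HA, stop. Retain the entire fifteen-residue tag. None of your candidates has to end on it, so there is no need to test the old cassette alongside.
2. Give each candidate two controls, the cargo without Y15 and a fusion in which proline replaces a central tag residue. Reserve untransfected cells as blanks.
3. Image every sample, then record intensities parallel (I∥) and perpendicular (I⊥) to polarized excitation. Deduct the corresponding blank from each.
4. Convert these to anisotropy with r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), using your instrument's detector correction for G. Packing fluorophores together allows energy transfer and decreases r. Compare each fusion with its own controls at similar expression. For superfolder GFP, expect r to fall by about half.
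5. Interpret the two readouts together. A uniform cell with decreased r has clusters your microscope cannot resolve. A uniform cell with no decrease suggests failed assembly, so verify the tag's position, the expression level and the protein's integrity.
6. Confirm by centrifuging lysates. Expect roughly nine-tenths of the tagged Azami-Green tetramer in the pellet, but only about a third of the monomer, because small clusters can stay soluble. Co-precipitation of two differently labeled fusions can confirm those.

Should you need a monomer in visible granules, co-express the tagged tetramer as a scaffold. For mCherry, that recruits somewhat less than half, and the share varies widely.

Clone all three with Y15 in front, and keep every candidate that shows assembly, including those that never make a dot.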